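The yeast ADH2 promoter is meant to switch on protein production once glucose is gone. It is strong in cells raised on ethanol, yet weak in minimal-medium cultures that exhaust their glucose and turn to their own ethanol, possibly because protein synthesis is then limited. Cells on the same food can behave differently according to how they got there.

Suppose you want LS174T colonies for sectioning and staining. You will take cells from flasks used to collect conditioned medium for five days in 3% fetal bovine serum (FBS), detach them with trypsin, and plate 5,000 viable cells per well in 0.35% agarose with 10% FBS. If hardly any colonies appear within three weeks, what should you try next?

These cells also arrive from a lean spell, and the state it leaves can outlast the move to better conditions. The collection flask corresponds to the spent yeast culture, and the agar to the ethanol. Empty wells could lead you to discard a capable line or a good gel.

Change the preculture first. Five days in 3% FBS can nearly abolish LS174T colony formation, and 10% in the agar does not rescue it. The reason is unknown, and the evidence is limited to this line. Grow sister flasks for five days in 3% and 10%, plate equal viable numbers in triplicate, and score after 10 to 20 days. If only the 10% cells grow, use that preculture, and keep both untreated controls in any later low-serum treatment. If neither grows, check viability, the gel and your stock.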